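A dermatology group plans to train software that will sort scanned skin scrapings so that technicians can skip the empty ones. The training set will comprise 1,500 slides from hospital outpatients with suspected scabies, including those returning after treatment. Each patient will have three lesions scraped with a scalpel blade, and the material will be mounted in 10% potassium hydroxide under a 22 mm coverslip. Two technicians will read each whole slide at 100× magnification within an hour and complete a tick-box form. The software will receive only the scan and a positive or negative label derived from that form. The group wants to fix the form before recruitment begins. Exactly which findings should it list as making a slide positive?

We would naturally start with mites, eggs and faecal pellets, since any one confirms scabies. But we should check that list against what the label will do, which is decide whether anyone looks at the slide.

Should we exclude dead mites and empty shells because some patients have been treated? They don't prove active infestation, but a technician would still want to see them, and a still image can't reliably show viability. They stay in. Pellets can be degraded by potassium hydroxide or confused with debris, but that is a reason to require a recognizable appearance, not to drop them. Two readers covering the whole slide within an hour gives us reasonable protection against oversights and deterioration.

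The weaker assumption is that a slide without scabies is empty. These patients only have suspected scabies, and potassium hydroxide also reveals fungi. Some could have tinea, perhaps altered by steroid treatment, or candidiasis. A technician looking for mites might notice and report hyphae today. With a scabies-only form, we would label that slide negative, teach the software to discard it, and still get excellent validation figures, because our reference labels would share the blind spot. We don't know how often that would happen here, but extra boxes cost little now, whereas adding them later means rereading 1,500 scans.

So we should count a slide as positive for any scabies mite at any stage, recognizable mite fragments, eggs, empty eggshells or characteristic faecal pellets; fungal hyphae, pseudohyphae, arthroconidia or clusters of budding yeast; or other parasites, including Demodex and lice. Each gets its own box, and positive means that a person needs to review it. Squames, hair, fibres, bubbles and crystals alone are negative.

As one precaution, we should add an uncertain or unreadable box and count that, along with reader disagreements, as positive. We can be confident in this definition, and should expect the non-scabies findings to be a minority, though their frequency is unknown.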